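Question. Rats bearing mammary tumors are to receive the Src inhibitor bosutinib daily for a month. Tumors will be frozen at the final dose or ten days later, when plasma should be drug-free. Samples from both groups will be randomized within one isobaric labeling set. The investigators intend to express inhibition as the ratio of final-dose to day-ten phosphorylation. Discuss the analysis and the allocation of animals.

Model answer. Variation between mass spectrometry batches is no concern, because both groups share one labeling set.

The denominator, however, comes from chronically exposed tissue presumed normal because the blood is clear. If an effect outlives circulating drug, such a reference still contains part of the effect being measured. Low phosphorylation at day ten would push this ratio toward one, and an effective inhibitor would appear weak.

Mouse breast cancer xenografts given dasatinib for weeks can keep Src kinases, their substrates and other targets underphosphorylated for one to three weeks afterward. Since the reason is unknown, this raises only a suspicion for bosutinib in rats, but recovery needs to be measured.

Allocate four or five vehicle tumors and as many treated tumors to each collection. Calculate inhibition against the same-day vehicle mean, correcting loading from the immunoprecipitation supernatant. If signaling has recovered, day-ten target sites should match vehicle. If they remain low together, report persistence, and do not use them as a baseline.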